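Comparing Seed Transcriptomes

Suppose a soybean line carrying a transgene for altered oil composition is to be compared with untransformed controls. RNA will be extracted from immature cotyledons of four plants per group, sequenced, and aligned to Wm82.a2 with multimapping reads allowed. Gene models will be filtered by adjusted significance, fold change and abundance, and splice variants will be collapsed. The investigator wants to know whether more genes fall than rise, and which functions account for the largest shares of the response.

Identify the ribosomal DNA (rDNA) models among the hits by sequence, and report the higher and lower totals with and without them before interpreting anything. Wm82.a2 annotates dozens of rDNA segments as ordinary genes. They survive all four filters, move almost entirely in one direction, and can supply a quarter to a third of the models lower in a transgenic line. Treating each as a regulated mRNA inflates that total and distorts the functional shares. The likely reason is that a single difference in rRNA content is counted many times.

1. Retrieve the sequence of every hit and search it against known nuclear, plastid and mitochondrial rRNA sequences, for example with BLASTN. Inspect borderline alignments individually. If nothing matches, interpret the list as usual.
2. Give the matching models their own category. Keep ribosomal protein genes in another, because they produce real mRNAs and can move in the opposite direction.
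3. Calculate each library's rRNA fraction as rRNA-matching reads divided by total reads. Count each read once, however many alignments it has.
4. Plot the fractions by group and extraction batch, and examine any unusual sample. Differences that follow batches within a group point to handling.
5. If the fractions follow the biological group, obtain an independent measurement before attributing them to either extraction or biology. Extract fresh RNA from both groups side by side, and assay its rRNA without poly(A) selection or rRNA depletion.
6. Where fractions are uneven, first try dropping the rDNA models from the count table, then normalizing and testing again. This clears them from the list, although it has not been shown to improve results for other genes.
7. For each direction, tabulate all hits, rDNA hits and the remainder. Use the remainder to decide whether more genes fall than rise and to calculate the functional percentages.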